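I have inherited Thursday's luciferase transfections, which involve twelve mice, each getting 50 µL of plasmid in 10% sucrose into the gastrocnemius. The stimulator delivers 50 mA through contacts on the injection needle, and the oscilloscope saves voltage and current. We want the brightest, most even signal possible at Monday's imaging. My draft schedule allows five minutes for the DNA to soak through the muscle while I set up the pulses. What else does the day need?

That soak has to go. With current fixed, V = I/G, so sucrose buys me a stronger field only while conductance stays low. I had pictured 50 µL sitting there as a lasting pool, but ions probably enter as the fluid disperses. I should expect roughly 40% of the drop to vanish in a minute, along with about half my signal. By five minutes I would have no field advantage, and conductance might even exceed its starting value.

So I will measure baseline first, using the same contacts and settings, and arm the stimulator before touching the plunger. It needs room for about twice the baseline voltage, which means 100 V if I read 1.0 mS. Then I will inject, center the contacts in the bolus and fire at once, logging the seconds and matching them across mice.

If I/V is not below baseline, I will assume no gain and look for slowness, misplacement or leakage. These timings rest on limited evidence, so I will check conductance and light output in separate muscles at zero, one and five minutes.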